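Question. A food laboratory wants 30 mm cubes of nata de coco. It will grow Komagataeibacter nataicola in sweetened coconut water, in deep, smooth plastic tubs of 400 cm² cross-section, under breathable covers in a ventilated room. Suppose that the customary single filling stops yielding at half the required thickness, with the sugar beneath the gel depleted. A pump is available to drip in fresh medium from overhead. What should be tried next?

Model answer. Stale air is a common suspect when an aerobe stalls, but the covers and ventilation make that unlikely.

The pump can restore the sugar, though it would be raising the liquid around a layer that is free to sink. Organisms that build at an air surface follow that surface. If their earlier work slips beneath it, they start over on top, and a film of liquid separates the two deposits.

In this case the deposit is the nata gel. The related K. xylinus forms separate sheets even on feeds of about 1 mm a day, so gentle dripping can't be assumed to be safe. The tubs might hold 30 mm of cellulose in total and still give cubes that fall into slices. With another species and medium, this is a suspicion to test.

The next attempt should combine feeding with an anchor for the first gel. Secure woven stainless mesh horizontally at the initial fill line, wait for the gel to form in it, and then pump in 40 mL a day, which is 1 mm of depth. Attachment depends on cellulose growing through the holes. For K. xylinus, about 1 mm holds and peels well, about 0.2 mm doesn't hold, and 2 mm costs more material at harvest. Try 1 mm and a size on either side, alongside an identically fed tub without mesh, and score attachment, sliding of the cut layers and gel left on the wire.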